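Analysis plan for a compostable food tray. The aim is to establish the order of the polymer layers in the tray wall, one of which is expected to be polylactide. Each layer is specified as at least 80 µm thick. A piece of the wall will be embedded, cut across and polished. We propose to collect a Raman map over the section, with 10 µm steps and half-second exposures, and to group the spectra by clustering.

Map the section and cluster the spectra as proposed. The question is which material lies where in a continuous solid, and a map answers that directly.

Similar settings cause trouble when loose polylactide particles on a filter are counted or sized, since the map misses some and returns too little area. Experience with that varies among laboratories, so anyone counting particles should check a few uncrowded fields against optical outlines, identifying each particle with a spectrum of about 20 seconds.

This section has no particles to count or size. Even its thinnest layer will span about eight steps and run the length of the mapped strip, so a few unassigned points at a boundary would leave the sequence unchanged.

The map will extend across the whole wall, from the resin on one side to the resin on the other. We will match the mean spectrum of each cluster against a polymer library, exclude the embedding resin, and report the layers in order from the food-contact face outwards.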